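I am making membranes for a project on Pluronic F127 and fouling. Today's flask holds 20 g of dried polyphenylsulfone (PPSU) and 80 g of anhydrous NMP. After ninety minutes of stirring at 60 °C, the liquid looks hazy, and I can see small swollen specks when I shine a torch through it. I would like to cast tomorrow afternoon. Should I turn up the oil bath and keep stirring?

Yes, heat it and give it more time. Warming is futile when a 20 wt.% PPSU dope also carries about 10–15 wt.% F127, because that blend separates on heating and has to be cleared by a spell near −16 °C. Your flask contains only PPSU and NMP, so that cause is absent. Swollen specks after a short, mild stir point to polymer that has yet to dissolve.

Raise the bath to 120 °C in a fume hood and stir vigorously for about five hours, keeping moisture out. Make sure no polymer is stuck to the wall above the liquid. Repeat your torch inspection, and continue stirring if any specks or streaks remain.

Once the solution is uniform, degas it in the closed flask at 60 °C for about twelve hours. Let it cool tomorrow morning, confirm that it is clear and free of bubbles, and cast as you normally would. If a few particles survive prolonged heating, check for dust or insoluble material and filter the dope. There is no reason to add a freezer step.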